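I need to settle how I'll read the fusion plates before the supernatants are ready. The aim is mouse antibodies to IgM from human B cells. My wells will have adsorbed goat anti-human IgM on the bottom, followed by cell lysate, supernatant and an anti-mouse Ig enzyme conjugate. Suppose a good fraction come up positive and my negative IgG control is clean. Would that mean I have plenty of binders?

I couldn't conclude that. In this format a clone can score just by secreting IgM, and adsorbing the goat serum on mouse Ig doesn't prevent it. My clean control would tell me about irrelevant IgG and nothing about IgM.

So I need an unrelated mouse IgM beside that IgG, both at about supernatant concentration, taken through every step with and without lysate. Colour from the IgM would tell me that I can't take the hit count at face value.

In that event I'll add a protein G-HRP screen. Protein G binds intact goat IgG, so those plates need a F(ab')2 capture coat. It sees neither human nor mouse IgM, which means I'll lose real IgM binders along with the false ones. I can accept that, since IgG will serve my purpose.

Could I switch over entirely? No, anti-mouse Ig picks up the range of subclasses better, and a well that vanishes with protein G might hold a poorly detected IgG. I'll keep both assays, isotype every hit, retest without lysate and send the lysate-dependent IgGs for specificity testing.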